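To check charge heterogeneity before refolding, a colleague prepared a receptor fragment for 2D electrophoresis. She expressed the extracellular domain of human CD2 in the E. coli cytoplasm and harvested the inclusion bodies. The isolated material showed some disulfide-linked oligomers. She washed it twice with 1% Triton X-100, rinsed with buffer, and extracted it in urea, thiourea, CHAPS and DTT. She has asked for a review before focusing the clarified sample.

Rejecting this preparation because it combines a receptor, disulfides and Triton would waste a reasonable sample and remove a useful cleaning step. The concern with Triton applies to misfolded proteins that aggregate while anchored in membranes, as can happen in yeast. There, the detergent can enlarge the aggregates until reducing urea buffer fails to dissolve them, probably through contact between exposed transmembrane regions. Such membranes are best extracted without a prior detergent wash.

Her construct contains only the extracellular domain. It has no membrane-spanning region and accumulates in ordinary bacterial inclusion bodies. Triton is doing its normal job of removing lipids and contaminating membrane proteins. The oligomers do not alter this assessment, because the DTT in her extraction buffer is there to reduce their disulfides.

She should add ampholytes and run the gel as planned, keeping the urea solution unheated to avoid artificial charge variants. The customary comparison of equal proportions of extract and residual pellet will document recovery. I recommend no change to her washes.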